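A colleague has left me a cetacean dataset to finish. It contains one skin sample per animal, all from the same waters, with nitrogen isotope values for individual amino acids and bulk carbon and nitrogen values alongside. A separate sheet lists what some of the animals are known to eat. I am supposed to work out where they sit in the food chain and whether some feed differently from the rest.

The natural first move is the textbook glutamic acid–phenylalanine equation, but it could make a top predator look like a grazer. In whales that spacing opens too slowly with each level, apparently in part because phenylalanine also rises.

I'll substitute proline, taking TP = 1 + (Pro − Phe − 3.1)/4.5 after dropping small peaks that replicate poorly. Can I trust it for this species? It behaves sensibly in skin from Norwegian killer whales, yet other labs get mixed agreement, and even the ranking of species can be wrong. So the diet sheet comes first. I'll average prey levels by dietary proportion, add one, and abandon the estimates if they are nowhere close.

If they hold up, I can compare these animals with each other, though not with other populations or tissues.

Slight differences need another tool, and threonine may show nothing in skin. I'll build a complete-linkage tree from Euclidean distances on unscaled alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine values, then see where the animals on the diet sheet fall.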